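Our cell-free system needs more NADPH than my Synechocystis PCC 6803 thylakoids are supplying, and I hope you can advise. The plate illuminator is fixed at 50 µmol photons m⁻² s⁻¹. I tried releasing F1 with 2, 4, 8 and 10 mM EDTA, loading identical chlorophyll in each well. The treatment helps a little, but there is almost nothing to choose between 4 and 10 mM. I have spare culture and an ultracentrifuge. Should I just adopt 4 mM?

Don't choose from those wells yet. Your treatment removes the phycobilisomes that collect light as well as F1, so the better uncoupled samples are also more starved of light. Identical chlorophyll conceals this, as these antennae have none. Strip fully and then resupply them, and you can expect around twice the coupled output instead of roughly a third extra.

1. Make the antenna stock from your spare culture. Lyse in 0.8 M potassium phosphate (pH 7.0, 20 °C), add 2% Triton X-100 for 30 minutes, and clear the debris. Centrifuge for 16 hours at 150,000 × g on a 0.25–2 M sucrose step gradient, and recover the blue material between 0.75 and 1.0 M.

2. Quantify it in mg/mL, using phycocyanin = (A615 − 0.474 × A652)/5.34 and allophycocyanin = (A652 − 0.208 × A615)/5.09.

3. Bring thylakoids to 20 µg chlorophyll/mL in 5% sucrose, 5% betaine, 5 mM ascorbate and 10 mM sodium phosphate (pH 7.5). Add 10 mM EDTA, chill at 4 °C for one hour, and sonicate on ice (six rounds of 30 seconds, 50% duty).

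4. Switch all later buffers from EDTA to 10 mM MgCl₂, and wash twice at 150,000 × g for an hour each.

5. Now do the decisive step, on unstripped membranes too. For every 5 µg chlorophyll in 1 mL, add phycobilisomes equivalent to about 18 µg phycocyanin and 9 µg allophycocyanin. Keep dark at room temperature for 20 minutes, then spin down. Try larger additions until activity stops improving.

6. Measure light-minus-dark A340 at 30 °C with 5 µg chlorophyll/mL, 1 µM ferredoxin-NADP⁺ reductase, 2 mM NADP⁺ and 10 µM ferredoxin. Ferredoxin becomes inhibitory from 20 µM.

7. Include reconstituted, unstripped wells containing 2 mM ADP, with and without 5 µM FCCP, and immunoblot for phycobiliproteins and F1.

Adopt a dose that comes close to the FCCP wells after reconstitution. A persistent gap points to leftover F1 or damage. The minimum effective dose isn't established, so 4 mM may still qualify once its antennae are back.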